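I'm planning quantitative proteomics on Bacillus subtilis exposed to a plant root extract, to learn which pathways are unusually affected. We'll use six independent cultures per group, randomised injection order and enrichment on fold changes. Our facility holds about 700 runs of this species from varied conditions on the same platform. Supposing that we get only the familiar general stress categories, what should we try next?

Most people would blame poor replication, but six independent cultures per group is already a solid design. I'd look instead at your putting proteins with different customary ranges on one scale. When a readout depends on a side property as well as the one of interest, an excess of the first can pass for the second. Immunologists meet this when macrophages swallow more of a mutant bacterium than of its parent: the larger load probably disguises a weaker stimulus per bacterium.

Here, stress proteins that swing under almost any treatment could outrank enzymes that rarely move, and you would wrongly decide that the extract does nothing distinctive. That bias is established for bacterial transcripts. For proteins, it is only my suspicion.

I would therefore reanalyse before growing anything else. Normalise the facility's runs, keep consistently detected proteins, and calculate each one's standard deviation of log abundance, corrected for mean abundance. Check whether this plasticity has a positive Spearman correlation with absolute log fold change. If it does, regress it out by log-log LOESS, separately for significant increases and decreases, and repeat enrichment on residual-based scores with directions retained. The correlation should disappear, and gained pathways should tend to be the steadier ones. Report both lists and confirm newcomers by another assay.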